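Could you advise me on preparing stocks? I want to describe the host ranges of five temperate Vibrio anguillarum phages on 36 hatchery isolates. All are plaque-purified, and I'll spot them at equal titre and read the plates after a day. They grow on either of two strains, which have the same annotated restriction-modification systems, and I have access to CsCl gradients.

Most people would worry about unequal doses, but your matched titres cover that. What you haven't specified is where your material comes from just before testing. Growth conditions can leave an imprint that persists into a standard assay. Yeast consuming ethanol, for instance, express the ADH2 promoter strongly if raised on it, but weakly if they have just exhausted glucose in minimal medium.

For a phage, the relevant past is the bacterium that made it. Pick just one, and you may describe a specialist that would have looked broad from the other.

The producing strain can alter these phages' spot-test ranges severalfold, perhaps by methylating their DNA, even with unchanged genomes, gradient purification and matching defence annotations. Grow all five on both strains. Spot the ten stocks together in triplicate, scoring clear, turbid and absent zones. List each phage and host pair separately, and compare phages only where they share a host.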